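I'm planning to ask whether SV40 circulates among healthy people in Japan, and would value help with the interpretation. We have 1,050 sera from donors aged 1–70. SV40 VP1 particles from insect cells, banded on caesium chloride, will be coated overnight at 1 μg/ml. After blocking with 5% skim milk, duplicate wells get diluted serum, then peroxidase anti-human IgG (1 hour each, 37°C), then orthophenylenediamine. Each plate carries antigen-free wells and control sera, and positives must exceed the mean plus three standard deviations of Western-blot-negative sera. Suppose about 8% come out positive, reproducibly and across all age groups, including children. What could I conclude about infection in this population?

Let's put two numbers side by side. We have 8% positives, or about 84 sera. Meanwhile, BK virus infects roughly 80–90% of people, mostly in childhood, and JC virus infects half or more of adults. Their VP1 proteins share roughly three-quarters or more of their sequence with SV40 VP1, and antibodies against them are known to bind SV40 particles.

How much cross-reaction would we need? If 800 to 900 donors carry BK antibodies, only about one in ten has to cross our cutoff to explain every positive. Titres span orders of magnitude, so a serum with a BK titre of 100,000 and just 1% cross-reactivity would show an SV40 titre of about 1,000. A densely coated well also helps weak antibodies hold on with both arms. This effect could easily be as large as our entire result.

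Do our controls remove it? Antigen-free wells detect binding to plastic and milk, whereas these antibodies bind VP1 itself. The Western-negative sera set a noise threshold, but may well exclude the strongest cross-reactors, and a positive blot can reflect shared epitopes too. Cross-reaction would also be perfectly reproducible. Positive children might seem to prove ongoing transmission, since they were born long after the contaminated polio vaccines, but childhood is exactly when BK antibodies appear.

So we could conclude that about 8% have IgG that binds SV40 particles, but not that SV40 circulates. The likeliest explanation is that most or all of this is BK or JC antibody. We should preincubate the positive sera separately with excess BK, JC and SV40 particles, plus an unrelated particle control, titrating to ensure that high-titre sera don't exhaust the competitor. I would expect BK or JC to remove most of the signal. Only reactivity that survives both and is blocked by SV40 would support SV40 infection, ideally backed by neutralisation after absorption and detection of viral DNA.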